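A cell biologist would naturally assume that a mutant lamin found at the rim of the nucleus has joined the protein meshwork there. But many lamins also carry a fatty anchor, which can hold them at the rim even when they assemble badly. The defect may show only once the anchor is removed.

Someone studying the cell-surface protein annexin A2 can be similarly misled. Block plasmin, an enzyme that clips it, and the clipped form still appears, because another enzyme cuts at almost the same place. In each case two processes leave one trace, and losing one seems to change little.

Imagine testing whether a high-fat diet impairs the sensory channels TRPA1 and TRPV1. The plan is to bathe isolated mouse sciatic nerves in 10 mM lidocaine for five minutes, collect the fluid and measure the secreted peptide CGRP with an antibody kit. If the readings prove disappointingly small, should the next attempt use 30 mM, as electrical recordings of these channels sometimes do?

Secreted peptide is another trace that more than one process can leave, and pushing harder may wake a process that was idle. Here the channels stand where lamin assembly and plasmin stood. The counterpart of the anchor, or of the second enzyme, is a release that needs neither channel and draws partly on calcium stored inside the nerve. With that running, a harmful diet could look harmless.

Unlike the anchor, this backup is something the experimenter switches on. At 10 mM, losing either channel removes over 90% of release. At 30 mM, channel-deficient nerves release more while normal nerves, for unknown reasons, release less, and the difference vanishes. So stay at 10 mM. Check that the solution has a pH of 7.4 and contains 1.5 mM calcium, keep it at 32°C, verify the kit against its standards, and give each fresh nerve a single exposure.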